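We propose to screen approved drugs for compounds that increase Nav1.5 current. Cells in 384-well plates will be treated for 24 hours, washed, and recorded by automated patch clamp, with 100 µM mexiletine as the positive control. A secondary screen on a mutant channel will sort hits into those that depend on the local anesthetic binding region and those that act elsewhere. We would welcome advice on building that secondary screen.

The sorting rests on one mutant, and the natural place to look for it is the literature on a different effect, acute block. A residue can dominate one action of a drug and be unnecessary for another, probably because different conformations offer different contacts. A screen built on such a residue puts compounds in the wrong bin.

Here the conventional pick would be F1760A. Mexiletine still increases its current after a day, so your own positive control would be classed as acting elsewhere, and similar hits could follow it.

Build the secondary screen on Y1767A, which removes enhancement by both mexiletine and empagliflozin. Put wild type and mutant on each plate, each with drug and vehicle, and check that mexiletine gives a current ratio above one in wild type and near one in the mutant. New compounds may use other contacts, and larger ones may touch both residues, so retest hits on F1760A if resources allow. Label hits that lose their effect as Y1767-dependent, and leave the site of the others unassigned.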